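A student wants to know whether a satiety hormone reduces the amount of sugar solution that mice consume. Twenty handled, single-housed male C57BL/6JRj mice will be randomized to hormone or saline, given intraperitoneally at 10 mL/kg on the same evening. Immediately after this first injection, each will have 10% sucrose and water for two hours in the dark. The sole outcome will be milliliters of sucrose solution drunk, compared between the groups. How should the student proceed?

Run the experiment as designed, with ordinary handling, and compare sucrose volumes directly between the hormone and saline groups.

**Question 1. When would a first injection distort a test like this, and why is this plan sound?**

The trouble arises when the outcome is preference, calculated as 100 × sucrose / (sucrose + water). In mice like these, an unfamiliar injection adds roughly half a milliliter of water drinking while changing sucrose intake little, so preference falls even after saline. Such experiments call for daily vehicle injections until water intake returns to baseline. This student's only outcome is sucrose volume, which has no water term in it. Both groups also undergo the same injection on the same evening, so the comparison already allows for being injected. Two weeks of vehicle injections are unnecessary for this question.

**Question 2. What steps give a fair comparison?**

First, familiarize the mice with the bottles and record three or four sessions of stable drinking. Second, randomize them so that the groups have similar baseline sucrose intake. Third, weigh the bottles, inject the mice in an order that mixes the two groups, and start each animal's two hours immediately after its injection. Fourth, weigh the bottles again, subtract the loss from a matching bottle on an empty cage, and convert the weights to volumes. Investigate any negative corrected value. Finally, subtract the saline group's mean sucrose intake from the hormone group's mean, and give a confidence interval for the difference, treating each mouse as one observation.

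**Question 3. Suppose that both groups drink more water than usual, and the hormone group drinks clearly less sucrose than the saline group. What follows?**

The extra water is expected after a first injection and does not enter the chosen measure. The sucrose difference is between groups that shared that experience. The student should conclude that the hormone reduced sucrose consumption over the two hours, and report the size of that reduction.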